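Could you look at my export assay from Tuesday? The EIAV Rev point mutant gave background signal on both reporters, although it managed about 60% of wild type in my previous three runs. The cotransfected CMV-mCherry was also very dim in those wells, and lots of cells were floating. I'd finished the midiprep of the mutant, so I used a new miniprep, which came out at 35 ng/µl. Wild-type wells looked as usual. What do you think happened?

The new miniprep is the likely culprit. Dim mCherry and floating cells point to a toxic, inefficient transfection, and the normal wild-type wells largely clear your cells and shared reagents. I'd record Tuesday's mutant wells as a technical failure and keep your 60% estimate.

Most likely, the prep carried over endotoxin, salt or ethanol. At 35 ng/µl, you need about 14 µl for 500 ng, so any contaminant arrives in quantity, and that volume may also upset complex formation in a small mix. The concentration could be overestimated too, or you could have grown the wrong clone, but neither alone explains both the dying cells and the dim mCherry.

Make a fresh endotoxin-free midiprep from a single colony, ideally from the stock behind your original prep. Aim for 0.5 to 1 µg/µl and send it for whole-plasmid sequencing. Then repeat alongside wild type with matched DNA mass and volume, using one master mix of reporter and mCherry. Look at the cells after 24 hours, when attachment and red fluorescence should already tell you whether it has worked.

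If you want confirmation while you wait, transfect wild type plus reporter and mCherry with and without Tuesday's volume of the miniprep, and include a third well with the same volume of clean elution buffer. Keep total DNA equal with empty vector. If only the miniprep well suffers, the prep is toxic, whereas poor transfection in the buffer well too implicates the volume. For a stopgap, ethanol precipitation will concentrate the DNA and remove salt, but it won't reliably remove endotoxin.

Should the new prep restore mCherry but still give no reporter signal, check Rev expression by western and compare its sequence with your original record. Hang on to the empty midiprep tube if you still have it, because rinsing it with 10 µl of water usually recovers enough to retransform.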